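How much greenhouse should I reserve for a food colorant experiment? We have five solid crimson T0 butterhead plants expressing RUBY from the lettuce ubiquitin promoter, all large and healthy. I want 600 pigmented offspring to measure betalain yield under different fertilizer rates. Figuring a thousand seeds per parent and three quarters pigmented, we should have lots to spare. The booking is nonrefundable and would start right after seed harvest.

Hold off paying, because your seed estimate is probably at least twenty times too high. Solid crimson RUBY lettuce tends to yield 0–50 seeds by selfing, apparently from male sterility that healthy growth and yellow pollen conceal. With single insertions, your optimistic total is 5 × 50 × 3/4, or about 190 pigmented plants, and some parents may contribute nothing.

Secure the lines first. Plant wild type on several dates, brush its pollen over the crimson plants' stigmas from their earliest flowers, and tie a thread on each treated head. Collect those about fourteen days later, separately from the selfed heads. Crossing still tends to give only tens per line.

Then size the booking from filled seed. For one locus, pigmented plants = germination rate × (3/4 × selfed seeds + 1/2 × crossed seeds).

Reaching 600 will probably require more parents or another generation of crossing. A weaker cassette would improve fertility but sacrifice the pigment you want. These yield expectations have a narrow basis, so let your own count decide.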